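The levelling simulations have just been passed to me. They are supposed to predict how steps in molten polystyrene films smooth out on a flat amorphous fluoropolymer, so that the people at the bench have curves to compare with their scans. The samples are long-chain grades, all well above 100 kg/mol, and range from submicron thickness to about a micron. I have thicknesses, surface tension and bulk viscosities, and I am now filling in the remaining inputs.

The input that needs thought is the slip length b. Dewetting values would be far too large, but zero is also wrong, and tens of nanometres fits only short chains. My grades sit on the plateau b ≈ aNe/n, whose scale is monomer size times monomers between entanglements. The matched values a = 0.3 nm, Ne = 517 and adsorption parameter n = 0.45 give 345 nm. I will replace h³ in the flow equation with h³ + 3bh². Slip then dominates my thinner films and doubles the rate even at a micron.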